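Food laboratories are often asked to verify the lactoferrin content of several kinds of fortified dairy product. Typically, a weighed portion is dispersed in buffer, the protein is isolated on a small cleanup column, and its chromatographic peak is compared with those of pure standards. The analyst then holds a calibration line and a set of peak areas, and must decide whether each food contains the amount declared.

Measure spike recovery in every product, because calibration cannot reveal losses during extraction or heparin capture. Plain pH 8 phosphate often performs well, although laboratories differ widely on partially hydrolysed formula, for reasons still untested. Where recovery falls below 90%, extract in pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Consider two or three extractions below 100 mg/100 g. Binding tolerates this urea, the additives act best jointly, and raising their pH towards 8 reduces recovery. These observations come from one laboratory, so verify them with further spikes.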